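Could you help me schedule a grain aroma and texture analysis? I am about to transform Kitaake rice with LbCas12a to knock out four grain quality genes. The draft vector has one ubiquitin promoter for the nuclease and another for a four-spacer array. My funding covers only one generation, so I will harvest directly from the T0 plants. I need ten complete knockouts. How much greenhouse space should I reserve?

Most people would reserve a dozen pots and trust Cas12a to process the array, but expect only a minority of those plants to be complete knockouts. Neither a strong dedicated promoter nor ribozymes at the array's ends ensures more. Keep both promoters and rebuild the guides as four tandem hammerhead-crRNA-HDV ribozyme units, a combination that can approach complete biallelic editing. Results vary between laboratories, so sequence your early regenerants and find the fraction f that are biallelic at all four genes. Then reserve 10/f pots, plus a margin.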